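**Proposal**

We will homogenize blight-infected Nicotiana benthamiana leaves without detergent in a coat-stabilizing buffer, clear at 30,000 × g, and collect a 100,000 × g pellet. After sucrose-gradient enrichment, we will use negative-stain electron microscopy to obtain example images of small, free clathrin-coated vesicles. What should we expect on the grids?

**Review**

I paused over the clearing spin, since a cleanup can remove the very thing sought. Re-pelleting tiny batches of delivery vesicles, for instance, can wipe out their signal, probably through poor recovery. In infected leaves, discarding the slower pellet sacrifices most of the effector that co-purifies with clathrin, probably because it travels in larger compartments.

That problem requires a target that sediments early. Yours is the small, free coated vesicle itself, for which 100,000 × g is the established collection step. Expect polygonal coats on particles roughly a tenth of a micrometre across, among some smooth membranes. Proceed with the faster pellet, resuspend it gently, and run the gradient as proposed.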